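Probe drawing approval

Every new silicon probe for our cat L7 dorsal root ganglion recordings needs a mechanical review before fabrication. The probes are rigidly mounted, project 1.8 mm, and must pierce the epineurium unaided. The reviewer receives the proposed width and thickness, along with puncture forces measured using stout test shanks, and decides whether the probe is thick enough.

Size the probe as a fixed-free column, with K = 2.

1. Require π²EI/(2L)² to exceed the puncture force, using modulus E, unsupported length L and I = wt³/12 for width w and thickness t. Even pointed tips slip, and ganglia shift.

2. Return calculations based on pinning (K = 0.7), even those showing severalfold margins. They demand only an eighth of the necessary stiffness, or half the thickness.

3. Apply the safety margin afterward, because forces and dimensions vary.

4. Try prototypes in fresh ganglia, because reliability exactly at this threshold is unproven.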